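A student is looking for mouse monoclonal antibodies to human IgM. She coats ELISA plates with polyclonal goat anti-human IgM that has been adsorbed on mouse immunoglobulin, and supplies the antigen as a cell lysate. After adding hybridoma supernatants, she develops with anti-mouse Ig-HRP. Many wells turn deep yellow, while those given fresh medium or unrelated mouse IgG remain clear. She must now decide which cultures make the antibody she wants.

**Question 1. What does a deep yellow well establish?**

It may establish only that the culture secretes IgM. The goat serum can capture mouse IgM itself, probably through shared μ epitopes that an IgG-rich adsorbent barely presents. Neither of her controls contains mouse IgM, so neither tests this.

**Question 2. How should she change the screen?**

She should run a second set of plates with protein G-HRP, which recognizes IgG but neither species' IgM. Those plates require an F(ab')2 coat, or protein G will bind the goat Fc. The anti-mouse Ig plates remain useful for their better sensitivity across subclasses. Cultures that score on both sets, and only with lysate, go on to confirmation with purified antigen and cells. Isotyping sorts the remaining hits into weakly detected IgG and IgM, whose specificity must be tested on directly coated antigen.

**Question 3. How can she tell whether her own antiserum is affected?**

Evidence is limited and lots differ, so she should substitute unrelated mouse IgM for supernatant at a similar concentration. Color that depends on the coat but persists without lysate reveals cross-capture, and it should vanish in the protein G format.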